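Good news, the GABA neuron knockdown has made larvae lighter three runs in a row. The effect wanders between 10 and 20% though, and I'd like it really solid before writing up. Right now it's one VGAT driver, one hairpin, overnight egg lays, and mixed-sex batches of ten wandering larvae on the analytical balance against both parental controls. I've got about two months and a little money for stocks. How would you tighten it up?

The biggest risks are the wrong cells and an off-target effect. In larvae, VGAT-Gal4 can also label the growth-regulating insulin-producing cells (IPCs). Your gene may not act there, but cross your driver to a reporter and stain for Ilp2 and GABA. Order Ilp2-Gal4, Ilp2-LexA, LexAop-Gal80 and a second, non-overlapping hairpin now, along with Gad1-Gal4, which spares IPCs, and a control hairpin matched to your library and insertion site, such as mCherry RNAi for TRiP lines.

While they arrive, tackle the variation, which probably comes from crowding, sex ratio and staging. Use four-hour lays and transfer 30 newly hatched larvae per vial, all on one food batch at 25°C. Weigh the sexes separately, because females are heavier; males have large, clear gonads in the posterior fat body. Switch to white prepupae, a stage lasting under an hour, and rinse and blot each batch of ten consistently. Record pupariation time too, to distinguish slower growth from a shorter growth period.

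Keep both parental controls and aim for six vials per genotype in each of three independent crosses, scored blind. Treat vials as replicates, include run in the analysis and report the effect with a confidence interval. If weights remain noisy, measure pupal volume from photographs.

If IPCs are labelled, try Ilp2-Gal4 knockdown, even if insulin signalling looks normal. Time permitting, subtract them from VGAT-Gal4 with Ilp2-LexA and LexAop-Gal80, confirming reporter loss. Rescue implicates IPCs.

Allow a month for delivery and expansion, then overlap the final runs. If the second hairpin fails, check knockdown before dismissing the result, using a pan-neuronal driver and CNS qPCR so untargeted neurons don't mask it. Agreement across hairpins would make even 10% convincing. Write "VGAT-Gal4-expressing cells" even if Gad1-Gal4 agrees, since the common lines label different, only partly GABA-positive populations.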